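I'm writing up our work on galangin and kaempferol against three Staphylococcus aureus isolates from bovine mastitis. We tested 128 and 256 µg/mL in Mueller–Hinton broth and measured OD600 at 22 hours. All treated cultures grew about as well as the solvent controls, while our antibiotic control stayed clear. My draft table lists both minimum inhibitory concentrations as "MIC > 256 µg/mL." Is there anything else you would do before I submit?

Yes, test lower concentrations. Both compounds can inhibit S. aureus in a window so tight that growth resumes one or two doublings above the MIC. Your two doses could both lie beyond it. Meanwhile, change the entries to "no inhibition at 128 or 256 µg/mL after 22 hours; MIC not determined."

For each compound and isolate, run twofold dilutions from 512 down to at least 8 µg/mL, preferably to 2 since you want MICs. Extend further if the weakest dose inhibits. Retain the upper wells, because some flavonols act only at high doses or kill there without regrowth. Match the solvent throughout, and subtract bacteria-free compound blanks so that pigment and precipitate aren't scored as cells.

Then judge every well individually, without fitting a sigmoid. Tabulate the lowest concentration that reproducibly blocks growth alongside any higher ones that permit it. Confirm such reversals in a fresh series, measuring OD600 every hour for 24 hours.

Published results are mixed, and your isolates may have no window. If this check shows growth at every dilution, you can report "MIC > 512 µg/mL."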